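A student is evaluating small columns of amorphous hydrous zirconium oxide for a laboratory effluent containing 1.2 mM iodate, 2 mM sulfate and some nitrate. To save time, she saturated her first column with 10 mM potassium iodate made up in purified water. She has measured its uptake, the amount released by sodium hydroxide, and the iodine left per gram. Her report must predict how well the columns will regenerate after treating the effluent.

The amount of iodate that withstands alkaline stripping is set by the conditions under which the oxide was loaded. All three questions turn on this fact.

**Question 1. Can she predict recovery from either the percentage or the amount per gram left behind?**

She can use neither. Concentrated pure iodate loads around 1 mmol/g and leaves roughly a sixth of it behind. Feed like her effluent loads only a few tenths of a millimole per gram, but usually gives nearly all of it back. Her percentage would thus understate recovery. Her residue per gram could rival the entire working load, predicting almost no release from a column that strips cleanly.

**Question 2. How should she obtain a usable figure?**

Most importantly, she should load fresh oxide at the effluent's own iodate concentration, competitor concentrations and pH. Sulfate must be present, because nitrate is too weak a competitor to represent it.

She should sample until outlet concentration C stabilizes at feed concentration C₀, then compute q = Σ(C₀ − C)ΔV/m from fraction volumes ΔV and oxide mass m. Negative terms count, since they record displacement by sulfate.

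Following a brief rinse, she should elute with 0.1 M NaOH until release is negligible and divide the released amount by qm. Any deficit needs confirming by iodine analysis of the solid. She should then rinse and restore uptake with 0.1 M HCl, continuing until inlet and outlet pH are equal. Several cycles are needed, with the first reported apart because its recovery can be lower.

**Question 3. Would clean stripping prove that sulfate blocks the irreversible sites?**

It would not. That explanation is plausible, since sites that resist elution need not prefer iodate or fill first. However, she would also have lowered the iodate concentration. She could separate the effects by loading at 1.2 and 10 mM, both with and without sulfate, and eluting identically. Trace iodate, sulfate-free water, long contact times and other sorbents would each need their own recovery measurement.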